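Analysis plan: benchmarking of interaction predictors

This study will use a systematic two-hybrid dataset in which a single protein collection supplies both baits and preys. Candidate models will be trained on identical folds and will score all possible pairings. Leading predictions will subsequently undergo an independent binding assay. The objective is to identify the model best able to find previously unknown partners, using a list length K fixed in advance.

The primary endpoint will be precision among the top K pairs of different proteins, selected anew after excluding training pairs and deleting self-pairs from candidates and held-out positives. Self-interactions are so much denser that a model favoring them could lead both pooled cross-validation and the independent assay while finding scarcely any partners.

We will report how many self-pairs each unmasked list contains. Diagonal performance will be a separate endpoint, compared with random and degree-ranked self-pairs. Assay results will be divided likewise. Superior partner finding will be claimed only from off-diagonal results.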